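When several sources feed one measurement, attributing it all to one makes that source look too large. Phosphate, for example, crosses the mouse intestine both between cells and through carriers. At low millimolar concentrations the carriers are saturated but still working, so treating the whole flux as diffusion overstates the gut's leakiness.

Likewise, in maize leaves given labelled carbon dioxide, the final share of labelled malate is often taken as the share engaged in photosynthesis. It is only an upper bound, probably because malate with other duties gradually becomes labelled as well.

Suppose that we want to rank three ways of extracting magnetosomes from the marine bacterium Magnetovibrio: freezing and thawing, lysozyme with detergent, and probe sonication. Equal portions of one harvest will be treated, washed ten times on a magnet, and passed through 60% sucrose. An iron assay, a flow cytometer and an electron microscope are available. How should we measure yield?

Iron is the convenient choice, but like flux or label it pools every source. Free crystals are the wanted contribution, while unopened cells take the place of the carriers and the other malate. Being magnetic, they may follow the product, bringing iron that lysis would have released into the washes. The weakest treatment could then rank first.

In standard magnetosome preparations, cells can survive both washes and cushion, and magnetite may be just 25–45% of their iron. With equal recovery, 90% lysis implies a reading about 25–45% too high. For Magnetovibrio, these figures are grounds for a check.

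Count cells before and after each treatment, and inspect the products by electron microscopy. Thoroughly disrupt and rewash one aliquot, and only rewash another. Extra iron loss as cells disappear would support carryover. Rank by iron once repeated disruption and purification have removed any cells, reporting that extra treatment as part of the method.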